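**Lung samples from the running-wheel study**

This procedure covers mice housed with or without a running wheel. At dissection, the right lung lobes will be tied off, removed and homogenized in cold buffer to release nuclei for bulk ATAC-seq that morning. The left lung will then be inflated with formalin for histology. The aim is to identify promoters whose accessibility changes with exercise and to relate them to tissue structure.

The right lobes leave the animal before any formalin is used, so the nuclei for sequencing are native. That settles the tagmentation temperature. The usual 37 °C costs promoter signal in formaldehyde-fixed human B cells, where 55 °C raises transcription start site (TSS) enrichment about 1.5-fold. Native mouse lung does better at 37 °C, and the standard procedure applies.

1. Homogenize the right lobes on ice and filter the suspension. Cold limits degradation, and filtering removes pieces of airway and connective tissue.
2. Permeabilize for 3 minutes on ice in resuspension buffer with 0.1% IGEPAL, 0.01% digitonin and 0.1% Tween-20. This gives Tn5 access to the chromatin.
3. Wash and count the nuclei, then suspend about 20,000 in 6.6 µl PBS/0.04% BSA. Equal inputs keep the ratio of enzyme to DNA similar between mice.
4. Add 10 µl 2X Omni buffer, 0.2 µl 1% digitonin, 0.2 µl 10% Tween-20, 2 µl water and 1 µl Tn5. The enzyme will cut accessible DNA and attach adapters in one reaction.
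5. Incubate at 37 °C for 30 minutes. This temperature gives native nuclei the stronger promoter signal.
6. Purify the DNA on a column straight away. There are no crosslinks to reverse, so no overnight digestion is needed.
7. Amplify with real-time monitoring, stopping before the plateau to limit duplicates.
8. Size-select with 0.4X and then 1.5X AMPure beads. The first cut removes very long fragments, and the second recovers the library while leaving primers behind.
9. Sequence, and record the routine metrics of TSS enrichment, fraction of reads in peaks and mitochondrial fraction. Together they describe promoter contrast, overall signal and wasted reads.

Send the left lungs to histology, and tagment the right-lobe nuclei from both runners and controls at 37 °C.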